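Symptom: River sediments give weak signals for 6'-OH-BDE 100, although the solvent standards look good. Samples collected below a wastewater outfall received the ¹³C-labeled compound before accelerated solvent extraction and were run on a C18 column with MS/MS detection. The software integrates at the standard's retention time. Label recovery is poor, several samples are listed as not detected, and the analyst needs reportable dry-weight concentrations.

Likely cause: Some signal lies outside the integration window. Both the native compound and its label transform into an unidentified OH-pentaBDE with slightly shorter retention. Extraction increases this, so standards can look fine while samples suffer.

Remedy: View an extracted spike beside a standard to identify the product. Widen the window to include both peaks, anchoring it to the labeled pair in each run. Count a native peak only when it coelutes with its labeled equivalent and has the confirmation transition. A product without any parent counts, but needs a flag.

For all injections, use areas to compute R = (native parent + native product)/(labeled parent + labeled product). Recalibrate as R = a × (native/labeled concentration ratio) + b, then multiply (R − b)/a by the nanograms of label added per dry gram.

Verification: Recalculate recoveries from the combined areas and report them. The fraction converted is not established, so estimate it in your extracts. Summing presumes similar responses and may still leave results low by about half, which native matrix spikes will help reveal.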